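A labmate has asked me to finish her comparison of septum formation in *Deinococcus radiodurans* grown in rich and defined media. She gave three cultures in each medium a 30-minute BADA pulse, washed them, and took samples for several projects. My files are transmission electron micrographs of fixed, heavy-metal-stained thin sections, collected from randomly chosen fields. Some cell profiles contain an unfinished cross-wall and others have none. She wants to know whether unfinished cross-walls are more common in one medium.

Pictures like these are made by fixing cells, embedding them in resin, cutting thin slices, and passing electrons through them. Heavy metals bound to cell material scatter the electrons, so a wall shows up wherever the slice crosses it.

The BADA pulse gave me a moment's pause. In fluorescence images of live cells of this species, that treatment outlines the outer wall but leaves septa essentially invisible, including growing ones. If I were counting in the green channel, I would need a membrane stain such as Nile Red. But these are electron micrographs, and their contrast owes nothing to where BADA went. An ordinary count of profiles will do.

First, I will have the files renamed so that I cannot tell the media apart.

Second, I will set inclusion rules. A profile must have an intact, sharply cut envelope, and I will discard small grazing cuts. I will treat each fully enclosed compartment as one profile.

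Third, I will score each accepted profile for wall ingrowth that ends freely in the cytoplasm, keeping that separate from the complete wall shared by sisters.

Fourth, I will divide the number with ingrowth by the number accepted for each culture, avoiding adjacent sections through the same cells.

Fifth, I will plot the three fractions for each medium and report the difference in their means with a confidence interval based on the cultures.

Last, I will compare profile diameters. A slice can miss a small septum, and the chance of that depends on cell size, so a large size difference would deserve a comment. I will label the result as the fraction of sectioned profiles showing an unfinished septum and send it to her.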